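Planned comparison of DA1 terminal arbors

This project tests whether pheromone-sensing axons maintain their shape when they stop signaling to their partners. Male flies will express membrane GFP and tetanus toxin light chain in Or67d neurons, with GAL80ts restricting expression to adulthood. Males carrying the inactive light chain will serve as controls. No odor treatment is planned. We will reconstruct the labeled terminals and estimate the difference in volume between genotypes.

Both groups will be kept at 17°C from egg laying until about adult day eight, transferred to 27.5°C, and dissected four days later. We chose late, brief, moderate induction because the light chain itself can harm axons. Placing newly emerged males at 30°C for ten days could produce degeneration that resembles a maintenance defect, while the inactive controls would look healthy under either explanation.

This schedule is provisional, as it draws on experience with one neuron type and is not known to abolish harm. A pilot will vary age, warmth and duration. We will accept the lowest exposure that eliminates pheromone responses in DA1 projection neurons, provided that masked scoring shows no excess of beaded, broken or absent axons. Any excess will prompt a later, cooler or briefer shift.

The final comparison will repeat that scoring and then use unnormalized volumes, since scaling each genotype to its own median would erase the effect we seek. Findings will apply to mature males and will not identify which released signal matters.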